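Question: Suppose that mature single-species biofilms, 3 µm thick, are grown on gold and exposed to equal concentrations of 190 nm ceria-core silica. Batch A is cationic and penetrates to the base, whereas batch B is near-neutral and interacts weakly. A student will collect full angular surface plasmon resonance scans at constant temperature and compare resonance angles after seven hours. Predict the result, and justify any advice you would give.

Model answer: The comparison treats a responsive material as a fixed background. Where the background can diminish while the substance of interest builds up, the instrument reports only their balance, and even its sign may mislead.

The angle follows the refractive index within about 300–400 nm of the gold. Batch A adds to that index, but any loosening of the biofilm reduces it. Principle alone cannot say which wins. It is a known property of this system that the angle can fall for about eight hours with either kind of particle, with loosening the probable cause. At seven hours the student is thus likely to find both angles below baseline, and may wrongly infer that neither batch enters. Only later should A lift the angle above its starting value, while B returns to about baseline.

The better early indicator is the reflectivity at the plasmon minimum, because scattering or absorption close to the gold fills in the dip. Expect it to rise for A and stay almost level for B. The waveguide feature cannot be depended on to separate them, being liable to fade from an already weak start. The student should inject once both signals are steady, fit each dip with its depth preserved, and correct the changes with a particle-free control. On a plot of reflectivity change against angle change, A should move upwards even while moving left, and B should move horizontally. That sustained upward movement, backed by confocal imaging, is what to score.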